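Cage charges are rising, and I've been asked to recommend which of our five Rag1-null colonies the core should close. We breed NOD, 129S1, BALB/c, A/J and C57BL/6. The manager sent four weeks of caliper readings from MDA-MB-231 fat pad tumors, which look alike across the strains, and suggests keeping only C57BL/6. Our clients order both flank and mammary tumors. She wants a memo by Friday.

Closing four colonies assumes that the remaining host serves all our clients, but these readings cover only the fat pad. Under the skin, I'd expect this line to grow best in NOD and worst in C57BL/6. We could end up keeping our poorest flank host.

I can't simply make the flank our new benchmark, either. With the same cells, losing host integrin α11 can slow fat pad growth without a detectable subcutaneous effect. Both patterns rest on little evidence, so I need our own comparison at both sites.

1. I'll randomize mice within each strain to flank or fourth fat pad. If cages are short, NOD, BALB/c and C57BL/6 should span the range.
2. I'll match sex, age, cell preparation and dose, starting with 2.5 million cells in 100 µL of phosphate-buffered saline. Matrigel stays out unless engraftment needs it, because it might conceal stromal differences.
3. A pilot will settle timing and supply the variance for group sizes. I'll record length × width²/2 for four weeks and compare sites near day 21, since ulceration and necrosis develop above roughly 500 mm³.
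4. I'll fit log volume to strain, site, time and their interactions, with a random effect for mouse. I'll test strain by site directly and give each site's strain ratios with confidence intervals. Any histology images will be nested within tumors.
5. NOD against C57BL/6 in the flank will check that our assay can expose a host effect. If they don't separate, I'll examine the assay before trusting other nulls.

Friday's memo will say that the strains look similar for fat pad tumor size at the tested dose and time. It will name NOD as the provisional flank host and ask that closures wait until we have results from both sites.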